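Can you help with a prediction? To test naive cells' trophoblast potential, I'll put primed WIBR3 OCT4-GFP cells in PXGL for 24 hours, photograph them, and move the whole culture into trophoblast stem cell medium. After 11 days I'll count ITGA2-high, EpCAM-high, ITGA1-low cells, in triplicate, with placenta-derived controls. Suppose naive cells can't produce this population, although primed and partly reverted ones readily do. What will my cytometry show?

The prediction depends on what state your cells are in when they enter trophoblast medium. Twenty-four hours in PXGL allows about one division. Resetting primed cells takes on the order of ten days or more, usually with an initial HDAC inhibitor treatment and passaging. After one day, essentially the whole culture will still be primed or only partly reverted, and you are transferring all of it. Under your supposition, these are exactly the cells that readily make the gated population.

The photographs won't establish naive identity, because colony shape can change well before cell state does. Nor will GFP settle it. An ordinary OCT4 reporter is on in both states, and even a naive-specific distal enhancer version needs time to become informative. Your placenta-derived controls show where to draw the gate, but say nothing about which starting cells gave rise to the events inside it. Rare pre-existing placenta-like cells are a minor concern beside this, since the bulk of the culture can already respond.

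Your cytometry should show a clear ITGA2-high, EpCAM-high, ITGA1-low population in all three replicates, overlapping the placental controls, even though naive cells cannot produce it. Reading that as naive trophoblast potential would be a false positive. To test naive cells, complete the reset, passage them until stable, confirm KLF17 or DPPA3 expression, and sort SUSD2-positive, CD24-low cells before switching medium. Run primed and 24-hour cultures alongside. If your supposition holds, those two will yield the population and the purified naive cells will give little or none.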